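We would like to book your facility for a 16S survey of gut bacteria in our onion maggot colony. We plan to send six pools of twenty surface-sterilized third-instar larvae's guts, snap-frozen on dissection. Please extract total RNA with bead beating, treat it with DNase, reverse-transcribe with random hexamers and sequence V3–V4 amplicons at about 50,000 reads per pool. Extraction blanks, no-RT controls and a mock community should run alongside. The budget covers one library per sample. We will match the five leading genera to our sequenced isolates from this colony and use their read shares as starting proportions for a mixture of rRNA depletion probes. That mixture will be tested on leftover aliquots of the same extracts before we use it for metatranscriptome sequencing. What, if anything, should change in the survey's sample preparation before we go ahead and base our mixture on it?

The probes will have to remove rRNA molecules, so I want the survey to reflect each genus's contribution to the RNA. Starting from cDNA does that. Ribosome-rich bacteria will be overrepresented relative to their cell numbers, which would distort a census but is the right weighting for your mixture. DNase and the no-RT controls cover the risk of counting genomic copies as well.

Random hexamers will copy larval RNA too, so I wonder whether host material could swamp the libraries. The V3–V4 primers provide the selectivity afterwards, and third-instar guts should hold plenty of bacteria. Those primers can also pick up plastid and mitochondrial sequences if the larvae eat onion, but such reads are recognisable and can be set aside. Even losing half of 50,000 reads would leave ample depth for five leading genera. The survey won't measure the host rRNA burden, though, so I read these proportions as applying only to the bacterial part of your depletion.

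The surface sterilant could damage RNA if it reached the gut contents, but it is applied to intact larvae, and with ordinary rinsing I expect little exposure. Bead beating shears RNA while opening cells, yet moderate fragmentation should leave enough template for an amplicon of about 460 bases, especially with random priming. Snap-freezing limits changes after dissection, and the blanks will expose reagent contaminants.

That leaves reverse transcription and primer biases, which will make the read shares approximate. The mock community should reveal gross distortion, and probes are normally supplied in excess, so modest errors should matter little. A short 16S read says nothing directly about the rest of the 16S or the 23S, but your sequenced isolates from this colony supply those sequences. Most importantly, you will test the mixture on the same extracts, so a missed or underweighted organism should show up as residual rRNA before you commit to the metatranscriptomes. Six pools also tell you more about variation in the colony than duplicate libraries would.

I am fairly confident this will give you good starting proportions. I would change nothing in the sample preparation, so go ahead and send the pools.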